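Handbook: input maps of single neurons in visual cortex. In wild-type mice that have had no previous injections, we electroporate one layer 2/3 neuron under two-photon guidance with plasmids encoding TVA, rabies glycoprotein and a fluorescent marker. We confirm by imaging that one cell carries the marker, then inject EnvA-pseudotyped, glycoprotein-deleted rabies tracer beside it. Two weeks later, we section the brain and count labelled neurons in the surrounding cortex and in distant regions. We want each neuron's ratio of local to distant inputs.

These data arise in two stages. The tracer enters a cell that carries TVA, and glycoprotein in that cell lets it cross to presynaptic partners. A labelled neighbour therefore counts as an input provided it had no way of admitting the tracer directly.

That condition can fail when a Cre-dependent helper virus is injected into the tissue. Many neighbours receive the helper, and some leak enough TVA without Cre to admit the tracer while showing no tag. Those experiments need survival-matched no-Cre controls, whose counts are subtracted from the local count. Here, TVA arrives by pipette in one neuron, and the neighbours have no TVA gene to leak. Use the counts as they stand.

1. Find the starter in the sections and confirm that it carries both marker and tracer. This ties the map to the neuron you electroporated.
2. Check that the tracer batch has passed the routine test in tissue without TVA. Unpseudotyped particles can enter cells regardless of how the starter was prepared.
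3. Define the local boundary before counting, and sample sections in the same way throughout. Otherwise the ratio will reflect your sampling choices.
4. Count tracer-positive, marker-negative cells inside the boundary as L and outside it as D. Exclude the starter, because it is not an input.
5. Report L, D and L/D for each brain, without subtraction. Removing a background borrowed from helper-virus experiments would discard real inputs. If D is zero, give the counts alone.
6. Summarise the group as mean L divided by mean D, and bootstrap animals for an approximate interval. The animal is the independent unit.
7. Describe the result as a ratio of labelled inputs, because tracing captures only a small and possibly biased fraction of a neuron's partners.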